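Bright dots of the protein LC3 can fade from cultured cells given a drug that stimulates autophagy, their recycling system. Autophagy both produces and destroys the marker, and in already active cells destruction can gain the upper hand. Blocking lysosomal breakdown prevents the fading.

At a repaired DNA break in yeast, the acetyl mark on incoming histones can stay flat during deposition, probably because sirtuins strip it off quickly. Inhibiting them reveals a brief rise. Neither signal measures production until disposal is accounted for.

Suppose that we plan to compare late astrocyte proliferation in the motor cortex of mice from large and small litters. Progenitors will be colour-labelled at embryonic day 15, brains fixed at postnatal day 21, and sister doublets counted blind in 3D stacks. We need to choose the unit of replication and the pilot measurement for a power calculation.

This design also takes a standing level as a measure of production, although whatever lingers adds to that level long after it was made. Doublets are our marker, division makes them, and separation disposes of them. With slow disposal, we would greatly overestimate late proliferation, and could mistake a difference in movement for one in division. Unlike the biochemical cases, we have no established inhibitor of the exit step, so we must date the pairs.

Around 20% of labelled cortical astrocytes occupy doublets at days 4, 7 and 21, yet division is nearly absent by the last age. Sisters separate progressively less, and many apparently never part. Do not treat them as newly divided.

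1. Pilot EdU or Ki67 counts, adding days 4 and 7 because day 21 will yield few positives.
2. Calculate power from these counts, with litters as replicates.
3. At the two early ages, measure EdU-positive sister distances after 24 and 48 hours.
4. Report doublets as spatial arrangement only.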